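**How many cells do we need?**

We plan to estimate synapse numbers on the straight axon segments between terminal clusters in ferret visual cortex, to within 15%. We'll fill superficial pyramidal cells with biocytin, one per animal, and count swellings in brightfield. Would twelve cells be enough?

**Best answer**

Pseudoreplication is the usual objection, but one cell per animal disposes of it. What replication can't fix is recognising your target by its looks, because similar objects get included in every sample. Pollen viability can come out reproducibly high for that reason, with stained blobs counted as living grains.

If some of your swellings aren't boutons, twelve cells could agree closely on an overestimate. In cat V1, about half of linking swellings contain mitochondria but no vesicles, giving around 0.55 synapses per swelling, against about 1 in clusters. For ferret that's only a suspicion, but it would dwarf your 15%.

Calibrate before fixing the sample size. In several cells, follow swellings of every counted size, from both compartments, through serial electron microscopy. Find what fraction in each compartment have vesicles and a postsynaptic density, scale your counts accordingly, and include that fraction's uncertainty when calculating how many cells you need.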